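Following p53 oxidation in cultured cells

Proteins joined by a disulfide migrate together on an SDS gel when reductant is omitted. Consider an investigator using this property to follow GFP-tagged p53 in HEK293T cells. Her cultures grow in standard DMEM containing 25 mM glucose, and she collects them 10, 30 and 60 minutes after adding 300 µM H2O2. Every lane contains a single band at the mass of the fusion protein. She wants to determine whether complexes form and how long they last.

First, grow the cells in low-glucose medium and keep them in it during peroxide treatment. Use DMEM containing 5.6 mM glucose (1 g/L), 10% fetal bovine serum and 2 mM glutamine. No adaptation period has been established, so compare overnight culture with several days.

This choice can make the difference between almost no p53 complexes and about as many as the thiol oxidant diamide produces. Glucose supports NADPH production, which probably allows the thioredoxin and glutathione systems to break the bonds as they appear. Substituting PBS during the exposure alone does not recover the signal.

Second, arrange the controls. Carry high-glucose cultures in parallel, and leave dishes untreated in each medium, since glucose limitation might itself cause oxidation. Use about 200 µM diamide as a positive control. Its p53 complexes peak near 15 minutes and mostly resolve within an hour, so favor early samples when titrating peroxide.

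Third, preserve the thiol state. Cover the intact cells with 100 mM N-ethylmaleimide in PBS for five minutes at 37°C, then lyse them in buffer containing 100 mM iodoacetamide.

Fourth, enrich p53 by immunoprecipitation, because the oxidized form may be a minority. Blot reduced and unreduced portions of every sample. Disulfide complexes appear as distinct slow bands that revert to monomer in the reduced portion.

Should diamide alone succeed, verify peroxide exposure through phosphorylated CHK2. Glucose oxidase can then provide continuous peroxide, although its signal is weaker than diamide's. The thioredoxin reductase inhibitor auranofin also exposes complexes, with a different banding pattern.

The glucose dependence rests on sparse evidence from overexpressed, tagged p53 in this one line, and its mechanism remains an inference. It is also not universal, as FOXO factors and 2-Cys peroxiredoxins oxidize readily in high glucose. Test both media for each new target or line, and always state the glucose concentration.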